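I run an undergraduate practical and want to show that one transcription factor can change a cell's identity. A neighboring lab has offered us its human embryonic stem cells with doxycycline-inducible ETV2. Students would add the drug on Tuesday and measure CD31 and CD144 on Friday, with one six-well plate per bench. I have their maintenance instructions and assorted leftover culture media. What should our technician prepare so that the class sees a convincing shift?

Have your technician get plain DMEM/F12 and check that it lists no insulin, which weakens the result. Leftover Advanced DMEM/F12 will not substitute: only about one cell in three becomes double-positive, versus four in five with mTeSR. On Monday, plate around 2 million cells per well so that they almost cover the surface by Tuesday. Students then rinse and add the plain medium with 1 µg/mL doxycycline, refreshing it Wednesday and Thursday. Friday should bring over 95% positivity, though fewer cells than were plated. Rehearse beforehand, since lines can differ.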